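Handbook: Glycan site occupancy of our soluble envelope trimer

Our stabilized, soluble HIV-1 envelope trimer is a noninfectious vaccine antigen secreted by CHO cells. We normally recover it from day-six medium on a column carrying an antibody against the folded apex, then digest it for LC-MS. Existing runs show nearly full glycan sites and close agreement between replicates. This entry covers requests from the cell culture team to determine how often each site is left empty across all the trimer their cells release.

Answer these requests with material purified by tag capture and size exclusion. An antibody that depends on conformation or glycans selects a subpopulation, and can inflate occupancy at some sites by around 20 percentage points or more. An apparent 10% vacancy could really be 30% or more, even in gp41, far from the apex. Stabilization does not exclude this bias, and all replicates share it.

1. Confirm the population wanted. If the team intends to use the antibody-purified product, the existing values already describe it.
2. Otherwise, grow at least two independent productions of a His-tagged construct, so that you can judge ordinary variation.
3. Split each harvest between the antibody column and nickel resin. A shared harvest keeps culture differences out of the comparison.
4. Collect the trimer peak from the nickel eluate by size exclusion, because nickel also retains monomers and dimers. Check it on a native gel, which confirms size without proving native folding.
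5. Digest and analyze both portions identically to avoid handling differences. At each site, calculate occupancy = glycosylated signal / (glycosylated + unglycosylated signal).
6. Compare each site's difference between routes with its variation between productions. Most sites may agree, so an average would hide the affected ones.
7. Report the tag-purified values for secreted trimer, labeling every figure with its route. Neither route sees protein degraded before secretion.
8. As a check, analyze trimers in the antibody flow-through. If a fraction f of trimers binds, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

If only antibody data exist, report them for that fraction and state that overall vacancy may be substantially higher. Never apply a fixed correction. Evidence for the size of the bias is thin, and an antibody hindered by a glycan could reverse it.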